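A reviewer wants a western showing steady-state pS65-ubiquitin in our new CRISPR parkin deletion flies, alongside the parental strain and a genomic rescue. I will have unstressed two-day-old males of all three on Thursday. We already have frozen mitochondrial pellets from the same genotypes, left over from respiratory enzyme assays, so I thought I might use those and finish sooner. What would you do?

Without parkin, damaged muscle mitochondria persist, swell and accumulate pS65-ubiquitin. They probably separate differently from healthy ones during centrifugation, so your stored pellets may lack most of the signal and make all three genotypes look alike.

Wait for Thursday's flies. Bead-beat ten whole males per tube directly in 180 µL of ice-cold RIPA plus protease and phosphatase inhibitors. Give the detergent 10 minutes on ice before removing anything. Clarify with successive 5- and 10-minute spins at 21,000 × g, blot 30 µg of supernatant, and quantify against total protein.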